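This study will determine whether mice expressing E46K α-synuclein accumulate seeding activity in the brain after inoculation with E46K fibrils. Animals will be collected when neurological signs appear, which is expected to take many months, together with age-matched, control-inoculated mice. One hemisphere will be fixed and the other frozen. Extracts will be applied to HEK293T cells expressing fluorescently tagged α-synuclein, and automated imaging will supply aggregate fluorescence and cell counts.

The primary reporter will be full-length E46K,A53T α-synuclein–YFP. Sequence matching alone is insufficient, because an E46K reporter can score inclusion-bearing brains as negative. Slowly growing aggregates may be lost as the cells divide, and A53T is included to accelerate assembly while E46K preserves compatibility.

Because this rationale has limited support, the reporter will first be qualified alongside E46K alone, using histologically positive brains and controls. A response to recombinant fibrils will not count as qualification.

The outcome will be total aggregate fluorescence divided by cell count on day four, averaged by animal. Each reporter will be evaluated against its own control-brain baseline.

Negative samples will be reviewed against phosphorylated α-synuclein staining and immunoblots of insoluble total α-synuclein. Where aggregates are present, the result will be recorded as a suspected reporter failure.

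For positive samples, the maximum inoculum concentration will be calculated as injected mass multiplied by the fraction of brain per well, divided by well volume. Signal will be attributed to newly formed seeds only if this lies well below the limit established by fibril titration.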